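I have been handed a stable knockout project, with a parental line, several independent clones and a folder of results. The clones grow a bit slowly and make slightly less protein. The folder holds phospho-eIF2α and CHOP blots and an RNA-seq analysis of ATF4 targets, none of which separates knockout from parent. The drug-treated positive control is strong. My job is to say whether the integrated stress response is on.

My first impulse is to write "no," but would these assays have seen a faint response? The control only tells me that they see a big one. These cells have also lived with their defect for many passages, and feedback could have muted phosphorylation and transcription alike. So far I can only write "markers unchanged, low-level activation still possible."

I need to read ATF4 translation itself, and the protein can be hard to blot. I'll use a red fluorescent reporter downstream of ATF4's two upstream open reading frames. Since overall translation is down, I need a reference inside each cell, namely GFP from its own copy of the same promoter. I'll transduce parent and clones to less than 50% and sort them all alike.

Each line gets vehicle or 500 nM ISRIB for 24 hours to block the response. Overnight thapsigargin at 250 nM will check that the reporter works. Those are K562 doses, so I'll titrate for other cells.

I'll book four separate cytometry days and acquire at least 5,000 singlets per sample. From the per-cell red/GFP ratios, I'll calculate R = sample median / same-day parental vehicle median. My n is the number of days, and noisy days will mean more sessions.

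What would convince me? R must sit reproducibly above 1 across clones, and both ISRIB and putting the protein back must pull it toward the parent. For that rescue I'll compare blue-tagged protein with the tag alone, gating on blue cells.

I could still be fooled by sinking GFP, so I'll examine both channels. ISRIB might lower the parent too, so I'll test the genotype-by-treatment interaction. With thin evidence behind this assay and no accepted cutoff, I'd also like to see endogenous ATF4 footprints rise without a matching mRNA rise.

Even then, I can't blame the slow growth on this pathway. That needs its own test, with about a week of ISRIB.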